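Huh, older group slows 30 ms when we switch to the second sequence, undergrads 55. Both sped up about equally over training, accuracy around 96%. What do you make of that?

My best bet is that both groups learned the sequence, and the undergraduates either learned or used it somewhat more. Equal speeding up doesn't contradict that, because training gains include general practice, and older people often have more room to improve. With accuracy at 96% in both groups, a large speed-accuracy trade-off is unlikely.

I'd work through these in order:

1. The gap may be less certain than it looks. Compare individual switch costs directly and get a confidence interval. With 20 per group and a standard deviation of 40 ms, for example, it would be about 25 ms either side, as big as your difference. Plot the scores too.

2. More undergraduates may have spotted the pattern, which is my favourite explanation if the gap holds. Look for a few very large costs and runs of responses under about 200 ms late in training. Compare these with any recall or recognition data, and see whether the gap survives without those people, treating that as exploratory.

3. There may be a real age difference in implicit learning. Simple sequences are usually learned well in older age, while higher-order ones more often show a deficit. A downward shift across the older group, including among unaware participants, would fit this.

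4. Fatigue may be distorting the score. If you returned to the first sequence afterwards, compare the switch block with the average of its two neighbours, omitting the first three repetitions after the return, while people readjust. Recovery on returning shows that the slowing was specific to the sequence.

5. Block averages can mix the initial disruption with adaptation, which may begin within two or three repetitions of the new sequence. Whether that differs with age is uncertain, so plot each group by repetition and compare costs over the first two. Similar early costs that then diverge would suggest a difference in adaptation.

General slowing is unlikely to explain it, since slower people tend to show larger effects in milliseconds. Expressing costs as a percentage of each person's trained reaction time will probably widen the gap.

For now, I'd report a smaller sequence-specific effect in the older group, provided the direct test supports it. If you run it again, use a probabilistic sequence to limit awareness, allow generous rests and finish with a generation test.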